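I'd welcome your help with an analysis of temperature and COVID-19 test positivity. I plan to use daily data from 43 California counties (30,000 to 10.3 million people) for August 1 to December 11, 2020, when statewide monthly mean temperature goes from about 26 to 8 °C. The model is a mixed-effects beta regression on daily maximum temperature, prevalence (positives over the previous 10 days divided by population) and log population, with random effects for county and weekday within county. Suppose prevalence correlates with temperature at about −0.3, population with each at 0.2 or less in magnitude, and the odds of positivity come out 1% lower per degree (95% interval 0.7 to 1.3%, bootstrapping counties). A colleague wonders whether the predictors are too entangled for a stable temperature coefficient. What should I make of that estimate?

Your colleague's concern can be sized from the correlations you give. Collinearity matters when the other predictors explain most of the variation in temperature, leaving little from which to estimate its slope. With a correlation of −0.3 with prevalence and population correlations no larger than 0.2, they explain at most about 16%. That is a variance inflation factor of about 1.2 or less, widening the standard error by under 10%. Real trouble usually needs a factor of 5 to 10, meaning 80 to 90% explained.

The mixed model relies largely on changes within counties, where the correlations could be stronger than the pooled ones. But population is constant within a county, and your bootstrap already reflects any instability from overlap with prevalence. If the coefficients were trading off badly, the temperature estimate would swing between resamples. An interval of 0.7 to 1.3% shows that it doesn't, and resampling whole counties also preserves their day-to-day dependence.

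A separate question is what temperature stands for. It falls with the calendar, as do other things that shift positivity, such as holiday gatherings and who seeks testing, and a county bootstrap cannot remove a trend that all counties share. Your slope implies roughly 20% higher odds over 18 °C of cooling, which such changes could plausibly supply. Prevalence should absorb some of this, though it is itself built from recent positives. That limits a causal interpretation without making the coefficient unstable.

I would report the estimate as a stable, modest adjusted association: about 1% lower odds of positivity per degree, or about 10% per 10 °C, at a given recent prevalence. The predictors are not too entangled, and none needs dropping. If you want to claim an effect of temperature itself, first see whether the slope survives adding date effects or a smooth time trend.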